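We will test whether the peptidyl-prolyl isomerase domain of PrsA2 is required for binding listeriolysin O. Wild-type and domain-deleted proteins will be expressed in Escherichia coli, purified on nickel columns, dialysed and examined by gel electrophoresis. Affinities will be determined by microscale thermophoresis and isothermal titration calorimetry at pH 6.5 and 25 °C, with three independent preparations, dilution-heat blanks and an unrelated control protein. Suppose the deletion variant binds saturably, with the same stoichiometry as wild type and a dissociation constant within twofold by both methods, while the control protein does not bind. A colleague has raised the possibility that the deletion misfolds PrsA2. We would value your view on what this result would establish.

The important detail is the direction of the result: the deletion variant retains binding. Misfolding is a serious alternative explanation when a deletion abolishes an interaction, because the loss could reflect either removal of the binding site or damage to the rest of the protein. Here there is no loss to explain.

For misfolding to undermine the conclusion, the damaged protein would have to acquire a new, nonspecific interaction with listeriolysin O that happened to reproduce both the affinity and the stoichiometry of wild type. Exposed hydrophobic surfaces can make proteins sticky, but that usually gives heterogeneous or poorly saturating binding, variable between preparations. It is an implausible source of matching values from two physically different methods and three independent preparations. A large inactive fraction would also shift the apparent stoichiometry in calorimetry, and it has not shifted. The dilution blanks account for heats of injection, and the negative control protein argues against listeriolysin O simply sticking to any partner.

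Gel electrophoresis does not establish folding, and local structural changes remain possible. However, any such changes have evidently left the protein able to bind, which is what the experiment asks. A twofold difference in dissociation constant corresponds to only about 0.4 kcal/mol at 25 °C, a small part of the total binding free energy of roughly 8 kcal/mol for even a micromolar interaction.

The result would establish that the peptidyl-prolyl isomerase domain is not required for binding listeriolysin O in vitro at pH 6.5 and 25 °C, and that the remainder of PrsA2 is sufficient for essentially wild-type affinity. Whether the domain helps fold or secrete listeriolysin O in the bacterium is a separate question. The colleague's concern does not weaken the binding conclusion, and no further structural work is needed to draw it.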